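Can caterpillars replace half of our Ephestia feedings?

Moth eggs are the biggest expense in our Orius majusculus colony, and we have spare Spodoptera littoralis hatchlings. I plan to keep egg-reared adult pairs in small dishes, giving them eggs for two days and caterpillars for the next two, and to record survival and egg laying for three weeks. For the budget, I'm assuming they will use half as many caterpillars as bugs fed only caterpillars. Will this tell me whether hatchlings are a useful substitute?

Your budget probably overstates caterpillar use about threefold. On that schedule, adults remove only about a third as many larvae per caterpillar period as they do on larvae alone. Good survival could mislead you too. Females given eggs alternating with no prey survive about as well over three weeks as continuously fed females, and lay roughly two thirds as many eggs. Your colony could look healthy while the caterpillars contribute very little.

Here is how to find out.

1. Set up caterpillars only, eggs alternating with caterpillars, and eggs alternating with no prey, alongside your usual egg diet. Caterpillars only is your worst case for caterpillar demand. Start half of each alternating group on each phase.
2. Add dishes with caterpillars but no bugs. Use the same counted surplus in every caterpillar dish, since the number offered can affect removal.
3. Count the remaining larvae after each caterpillar period for two or three cycles. The counts are working if losses in the caterpillar-only group clearly exceed those without bugs.
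4. Subtract the background losses and calculate removal per living bug per caterpillar period. Divide the alternating value by the caterpillar-only value.
5. Multiply that ratio by the fraction of time caterpillars are offered. A ratio of 0.3 gives 0.3 × 0.5 = 0.15, or about 15% of caterpillar-only intake. This conversion is an untested first estimate, and a missing larva has not necessarily been eaten.
6. Follow survival and laying for the full three weeks. The no-prey control is informative provided its bugs survive the gaps.

If your ratio is near 1, keep your budget, and if it is much lower, budget from the ratio. If bugs do as well with empty gaps as with caterpillars, the hatchlings add no detectable benefit, so save yourself the work of supplying them.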